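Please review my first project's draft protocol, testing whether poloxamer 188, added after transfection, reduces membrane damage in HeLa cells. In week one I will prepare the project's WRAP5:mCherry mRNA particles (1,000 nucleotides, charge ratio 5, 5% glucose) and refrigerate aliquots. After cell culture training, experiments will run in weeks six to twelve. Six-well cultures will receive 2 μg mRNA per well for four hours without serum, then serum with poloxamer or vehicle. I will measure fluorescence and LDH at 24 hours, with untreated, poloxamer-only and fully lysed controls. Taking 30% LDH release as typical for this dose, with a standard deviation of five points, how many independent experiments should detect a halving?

I start with the arithmetic. Halving 30% gives a 15-point difference, or three standard deviations. For a two-sided t test at the 5% level, three independent experiments give just under 80% power and four give about 94%, provided the five points describe variation between experiments. Running both treatments in each experiment should help, although replicate wells do not add to the count.

That calculation assumes the particles cause the same injury throughout. Mine would have spent five to eleven weeks in the refrigerator. They are noncovalent peptide and RNA complexes in glucose solution, with no stated evidence of stability. I recall WRAP particles storing well with siRNA, but I cannot extend that to a 1,000-nucleotide mRNA, where a single break can abolish expression. Aggregation or peptide adsorption to the tube could also change membrane damage. If baseline release drifted to 10%, a halving would be only one standard deviation, needing about 17 experiments at the same scatter.

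Would my controls rescue this? Untreated, poloxamer-only and lysed wells define background and scale, but none tests the particles. Weak mCherry fluorescence would reveal trouble only after the project's whole supply had aged. I cannot say the particles will fail, but mixing them takes well under an hour, so early preparation gains me almost nothing.

Serum contributes LDH, which matched medium backgrounds can correct. Timing matters more, because poloxamer cannot reverse leakage from the first four hours. Replacing the medium at that point removes this LDH, but the assumed 30% must then apply to release between four and 24 hours.

The avoidable risk is that aged particles erode the injury I am trying to halve. I would keep the mRNA in single-use aliquots at −80 °C, store the peptide frozen separately, and form fresh particles on each transfection day. I would plan four independent experiments, after one pilot confirming roughly 30% release following the medium change.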